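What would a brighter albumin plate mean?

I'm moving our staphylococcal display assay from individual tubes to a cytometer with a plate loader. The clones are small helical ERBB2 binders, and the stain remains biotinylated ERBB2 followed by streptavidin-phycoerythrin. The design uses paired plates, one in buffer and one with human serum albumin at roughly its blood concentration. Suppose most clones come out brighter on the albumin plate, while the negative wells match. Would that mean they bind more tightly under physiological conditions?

It would mean that they still bind. It would not establish tighter binding. With this display and staining system, near-physiological albumin raises the signal of proteins that continue to bind ERBB2, including unrelated binders of different epitopes. Loading samples from a plate gives you no protection against that.

The matching negative wells are what make this easy to misread. The increase depends on target binding, so cells that capture no ERBB2 cannot show it, and subtracting their signal leaves it intact. You need a control that does bind.

1. Pick a protein unrelated to your clones that binds ERBB2 but not albumin, and display it in the same host. This is your reference.

2. Put it on every plate along with the non-binder. To see how binding responds to albumin, expand your pair of conditions into a series from 0 to 600 µM, with a point at 300 µM. Hold the ERBB2 concentration, buffer and instrument settings constant.

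3. Inspect the control wells first. A brighter reference with an unchanged non-binder means that the baseline has shifted. If the non-binder brightens too, suspect nonspecific staining. A fading reference points toward trouble with the target or detection. When both are steady, you can reasonably use a flat baseline.

4. Plot each clone beside the reference. One that fades while the reference stays steady or brightens is a likely case of competition. One that brightens along with it has kept its binding, although weak competition could be hidden underneath.

5. Resist using the reference as a correction factor. Different binders need not gain proportionally, so even outpacing it does not demonstrate an affinity improvement.

If your clones and the reference brighten together, write "ERBB2 binding was retained in albumin". Take any clone for which you want to claim more to an independent method, such as surface plasmon resonance.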